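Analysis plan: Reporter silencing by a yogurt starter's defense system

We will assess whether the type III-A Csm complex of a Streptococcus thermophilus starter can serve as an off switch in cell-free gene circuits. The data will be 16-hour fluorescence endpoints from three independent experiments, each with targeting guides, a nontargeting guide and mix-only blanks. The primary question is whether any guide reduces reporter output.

The intuitive first move is to express Csm before supplying the reporter. Although this improves Cascade repression, it can abolish Csm repression. Our primary analysis will therefore use reactions receiving all plasmids simultaneously. Guides will include several early transcript sites, because late sites may conceal activity. We will calculate (targeting − blank)/(nontargeting − blank), compare conditions by Welch's t-test and classify negatives as inconclusive. These defaults have little testing across species, so we will check both schedules with a working guide and separate nontargeting controls before considering any staged addition.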